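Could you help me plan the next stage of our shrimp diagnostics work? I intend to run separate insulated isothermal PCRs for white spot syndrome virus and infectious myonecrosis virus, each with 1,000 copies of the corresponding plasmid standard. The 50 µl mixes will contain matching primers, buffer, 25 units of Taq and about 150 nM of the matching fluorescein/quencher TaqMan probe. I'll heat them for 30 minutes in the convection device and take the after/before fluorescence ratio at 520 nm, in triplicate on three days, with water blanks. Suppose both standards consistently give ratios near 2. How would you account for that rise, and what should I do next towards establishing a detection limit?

A probe molecule begins with its fluorescein held near the quencher. Once heated, it circulates repeatedly between the hot base and cooler upper region, where it can bind its matching amplicon. Taq extending from a primer then cleaves it, permanently freeing the dye, so signal accumulates and survives cooling.

Could it be cut without meeting its target? Thirty minutes of intermittent heating causes little DNA breakage, and Taq's nuclease strongly prefers annealed substrates, even at 25 units. Unrelated products would rarely offer a binding site. Such background would need to double the fluorescence, and heat, enzyme or primer artefacts would also raise the blanks. Blanks near 1 would dismiss them.

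The rise is therefore best explained by target-specific probe hydrolysis during amplification. Next, run tenfold dilutions from 1,000 copies to about one, freshly prepared with carrier in low-binding tubes so that waiting molecules stay in solution. Fix a positive cutoff from the blanks, then test roughly 20 replicates at finer steps near the endpoint to estimate the 95% detection limit. Confirm it in shrimp extract, including virus-free controls. Because myonecrosis virus has an RNA genome, its diagnostic limit requires RNA standards and reverse transcription.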